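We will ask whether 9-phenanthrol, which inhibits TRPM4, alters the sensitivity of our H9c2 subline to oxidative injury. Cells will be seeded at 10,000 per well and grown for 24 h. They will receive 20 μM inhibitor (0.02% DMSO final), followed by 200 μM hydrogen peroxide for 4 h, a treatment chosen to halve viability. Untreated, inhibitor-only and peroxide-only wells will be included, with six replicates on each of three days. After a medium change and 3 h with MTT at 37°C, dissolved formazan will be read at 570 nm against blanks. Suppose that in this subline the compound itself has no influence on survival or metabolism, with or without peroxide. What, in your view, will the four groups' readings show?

The readings should fall into two pairs. Untreated and inhibitor-only wells will both be at about 100% of the control absorbance, while peroxide-only and inhibitor-plus-peroxide wells will both be at about 50%, with only ordinary scatter within each pair.

Formazan reflects the number and metabolic activity of surviving cells. Peroxide at this dose roughly halves that signal, and a compound affecting neither survival nor metabolism will leave both the baseline and the injury unchanged.

The inhibitor wells also receive DMSO, a hydroxyl radical scavenger, so I considered whether the solvent could mimic protection. At 0.02% it is roughly 3 mM, whereas protection by scavenging generally takes tens to hundreds of millimolar. It does not appreciably consume hydrogen peroxide itself under these conditions, and it competes poorly for radicals against the far more abundant proteins and metabolites inside cells. It should not measurably lift the reading.

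With the three days treated as independent replicates, the experiment should show clear peroxide injury and no detectable change in sensitivity with 20 μM 9-phenanthrol.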